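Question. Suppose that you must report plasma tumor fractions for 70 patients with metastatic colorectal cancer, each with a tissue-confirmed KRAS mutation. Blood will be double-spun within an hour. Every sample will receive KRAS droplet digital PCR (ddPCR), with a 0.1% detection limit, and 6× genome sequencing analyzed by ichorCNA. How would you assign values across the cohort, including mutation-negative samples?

Model answer. Dilution by DNA from lysed leukocytes is the familiar concern, but prompt spinning deals with it.

The harder matter is that one assay watches a single marker, while the other will be read near its lower limit. A marker can be missed while its source persists, and a weak estimate can be mostly background. Assigning KRAS-negative samples "below 0.2%", twice the detection limit, could therefore conceal substantial tumor DNA. Accepting every ichorCNA value could exaggerate it, since estimates sometimes plateau near 5%, even at 6×. In other datasets they reach zero with tumor DNA present.

I would not let a negative ddPCR cap tumor fraction. I would measure our floor with healthy plasma excluded from the reference panel and patient plasma independently known to have low burden. Values on a plateau would be reported as unquantifiable. Negatives well above the floor would be retained as plausibly real, and their copy number profiles checked against tissue.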